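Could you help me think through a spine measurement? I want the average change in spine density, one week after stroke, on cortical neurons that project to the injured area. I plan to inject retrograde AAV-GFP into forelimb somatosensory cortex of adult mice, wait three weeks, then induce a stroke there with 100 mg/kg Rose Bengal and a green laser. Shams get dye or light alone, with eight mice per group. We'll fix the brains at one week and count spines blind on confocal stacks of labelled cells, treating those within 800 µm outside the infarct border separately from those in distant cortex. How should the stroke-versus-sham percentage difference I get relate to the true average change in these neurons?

Labelling three weeks beforehand marks the same projection population in both groups, before the stroke can damage terminals or alter viral uptake. Selective cell loss could skew the average, but cortical neurons outside an infarct generally survive losing an axon branch over one week. Confocal imaging misses some thin spines, although a similar fraction missed in both groups cancels in a percentage. Dye or light alone causes no thrombosis, so those shams provide a sound baseline at matching cortical positions.

With each mouse as the unit of analysis, your percentage difference should approximate the true average change in surviving projection neurons, within sampling error, for the near and distant zones separately.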